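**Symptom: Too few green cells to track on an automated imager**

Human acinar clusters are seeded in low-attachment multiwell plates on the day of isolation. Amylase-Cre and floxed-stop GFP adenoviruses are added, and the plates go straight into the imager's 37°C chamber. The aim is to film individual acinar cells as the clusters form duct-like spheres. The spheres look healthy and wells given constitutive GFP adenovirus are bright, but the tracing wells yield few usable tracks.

**Remedy:** Keep the cells and viruses together overnight at 4°C before the plate goes into the imager.

**Likely cause:** The heated chamber starts the shift towards a duct-like state at once, and the amylase promoter weakens before many cells have made Cre. The bright control wells show that delivery and optics are working. Longer warm exposure would give the promoter more time to decay, whereas refrigerated cells remain acinar and can still be transduced.

**For the next preparation:**

1. Give newly isolated, undissociated clusters two PBS washes, each with five minutes of settling.
2. Transfer them to cold Advanced RPMI with antibiotics and no serum.
3. Pipette in each adenovirus at an MOI of 100, calculating its volume as 100 × cell number ÷ infectious titre.
4. Leave them overnight in a refrigerator at 4–8°C. Do not cut this to a few hours to start filming sooner, because the benefit may vanish.
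5. Wash out unbound virus. For every 100 µL of settled tissue, add about 10 mL of medium containing 5% fetal bovine serum.
6. Dispense into low-attachment wells, begin imaging at 37°C and feed every second day.
7. Judge labelling at about the fifth warm day. Dark opening frames are normal, because hardly any GFP is produced in the cold.

**If the imager is booked:** Store the clusters cold in serum-containing medium and transduce them the night before your slot. Expect around a fifth to label after a cold week, but very few after a warm one. Necrosis sets in beyond ten days.

**Verification:** Labelling can approach three cells in ten, but the evidence is slim and that figure applies to directly plated cells. Check it in your spheres by counting green cells per nucleus after cold and warm overnight exposure of the same donor's tissue. Keep the constitutive control, add reporter-only wells, and stain an early sample for acinar specificity.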